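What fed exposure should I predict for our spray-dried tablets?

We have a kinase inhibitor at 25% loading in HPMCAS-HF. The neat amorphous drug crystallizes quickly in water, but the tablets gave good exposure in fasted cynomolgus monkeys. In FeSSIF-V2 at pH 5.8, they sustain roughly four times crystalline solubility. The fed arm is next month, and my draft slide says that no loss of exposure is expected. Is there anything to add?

Repeat the dissolution at pH 5.0, 5.5, 5.8 and 6.0 before presenting that slide. The fed cynomolgus intestine is reported to span about pH 5–6, and you have sampled near the top. Toward the bottom, HPMCAS-HF barely dissolves, so your drug may crystallize while trapped in wet polymer. Higher pH farther down the gut cannot be counted on to recover it.

1. Make FeSSIF-V2 at those four pH values, keeping the composition otherwise constant. Run each separately in triplicate, with FaSSIF as the fasted comparator and a crystalline formulation as the control.
2. Measure crystalline solubility, Cs, in every medium. Load at least twice Cs, and convert dissolved concentration, C, to S = C/Cs.
3. Follow finished tablets for five hours at 75 rpm. Using 150 rpm can conceal gelling and slow disintegration.
4. In another run, put tablets in gastric medium before intestinal medium. An hour can start crystallization, and a fed stomach may take five hours to empty.
5. Check the leftover solids by powder X-ray diffraction or microscopy to see whether the drug is merely unreleased or has crystallized.
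6. Write the slide from all four curves. If S stays near or below 1 at pH 5.0–5.5 while the control is unaffected by pH, say, "Food may lower AUC and Cmax and make Tmax much later and more variable." Crystals strengthen that statement, and a good pH 5.8 curve does not cancel it. Supersaturation at every pH means lower risk.
7. Verify with a fed/fasted crossover that includes the crystalline control. Sample to 48 hours, including points between 8 and 24 hours. A delay far beyond the control's implicates the formulation.

Leave percentages off the slide. The evidence is thin and the pH explanation has not been confirmed in the gut, so these tests flag a risk without sizing it.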